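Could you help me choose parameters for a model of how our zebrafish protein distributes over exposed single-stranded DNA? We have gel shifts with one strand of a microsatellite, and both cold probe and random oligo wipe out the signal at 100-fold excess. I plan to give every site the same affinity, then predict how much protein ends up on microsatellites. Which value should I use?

First measure separate affinities for each microsatellite strand, the duplex, and scrambles matched for length and composition. Your prediction depends on their ratios. A 100-fold excess lets much weaker DNA erase a shift, and the strand you never tested could bind far better, so a uniform affinity might badly underestimate repeat occupancy.

Titrate protein by surface plasmon resonance and fit R = Rmax × P/(Kd + P), with R the equilibrium response and P the protein concentration. Use one value only if the apparent Kd values are similar. Predicted occupancy will still need testing in cells.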